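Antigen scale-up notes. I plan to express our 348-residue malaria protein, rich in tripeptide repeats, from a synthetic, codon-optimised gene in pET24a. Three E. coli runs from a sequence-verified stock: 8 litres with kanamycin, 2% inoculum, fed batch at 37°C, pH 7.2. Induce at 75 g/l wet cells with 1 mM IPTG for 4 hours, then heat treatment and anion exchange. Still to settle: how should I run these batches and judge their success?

I'll picture a cell going through roughly ten doublings between inoculation and induction. It carries a repetitive gene, and a deletion could give its descendants an advantage. However, expression is largely repressed until induction, the stock is verified, and kanamycin is not rapidly destroyed as ampicillin is. A variant is unlikely to take over in so few generations, particularly if the synthetic repeats use varied codons.

At 75 g/l wet weight, or roughly 15 to 20 g/l dry, my cell and its neighbours would exhaust dissolved oxygen within seconds if supply stopped. Excess glucose would make it excrete acetate. Still, this density is routine for an aerated 8-litre fermenter with controlled feeding, and four hours of induction is a reasonable burden.

After harvest, the protein spends its time among host proteases. A repetitive, probably disordered chain is easy to clip, so a long wait in warm lysate could cost me full-length product. Prompt chilling and rapid heating keep that exposure short. With little folded structure to lose, the antigen should stay soluble while most host proteins precipitate, which I can confirm by comparing pellet and supernatant in the first run.

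I'll run the three batches as planned in a DE3 host, since pET24a needs T7 polymerase. I'll keep dissolved oxygen around 30% and glucose limiting, adjust the feed as growth slows after induction, and chill the harvest promptly. Success means consistent yields of purified, full-length antigen per litre and per gram of cells, with acceptable purity, endotoxin and antibody reactivity. I'll confirm identity by intact mass and calibrate yield by amino acid analysis, because repeat-rich proteins can migrate and stain atypically. I expect the process to work as it stands.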